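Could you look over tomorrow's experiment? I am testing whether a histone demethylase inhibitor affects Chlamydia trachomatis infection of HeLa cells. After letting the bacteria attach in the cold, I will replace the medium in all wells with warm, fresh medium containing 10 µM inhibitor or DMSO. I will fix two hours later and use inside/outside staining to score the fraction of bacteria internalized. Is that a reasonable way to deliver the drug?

Yes, go ahead with the medium change. Replacement becomes a concern when the readout is late host histone hypermethylation, because feeding at 24 hours partly suppresses that phenotype at 48 hours. You are scoring entry at two hours, so there is no late methylation signal to lose, and adding warm medium is simply how you start uptake. Give every well the same volume at the same temperature, match the DMSO concentration, and keep the interval to fixation equal. Then compare the internalized fraction between inhibitor and DMSO wells across independent experiments.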